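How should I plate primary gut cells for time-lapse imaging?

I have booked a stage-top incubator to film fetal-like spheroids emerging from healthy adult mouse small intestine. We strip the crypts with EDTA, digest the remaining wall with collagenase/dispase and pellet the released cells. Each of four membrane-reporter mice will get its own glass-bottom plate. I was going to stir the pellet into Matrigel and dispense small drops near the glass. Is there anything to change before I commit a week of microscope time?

Best answer: Change the seeding, or you may film very little. Stirred into gel, this digest gives spheroids from only about a third of mice. Cells that first attach to a gel surface should give them from most or all.

For 24-well plates, start like this:

1. Set 150–200 µL Matrigel per well at 37°C.
2. Suspend the washed pellet in liquid EGF/Noggin/R-spondin (ENR) medium and spread 250 µL on top.
3. Leave it for one hour at 37°C in 5% CO2.
4. Gently draw off the liquid and loose material, add 100–150 µL Matrigel, and let it set.
5. Add 500 µL ENR with 10 µM Y-27632. After 48 hours, change to basal Advanced DMEM/F12 with antimicrobials, feeding every other day.

Expect clear cysts around day six. The hour in liquid is what matters, so putting your drops on a gel cushion will not substitute. The cushion does raise the cells, so check your objective's working distance. The evidence comes from one laboratory, and plating one digest both ways will test it before your booking.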